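Primer extension assays are meant to show a polymerase lengthening a short starter strand. With one enzyme I have been reading about, an awkwardly fitting primer works weakly until a particular nucleotide joins the mix, and then fails. The nucleotide probably wins the active site. My takeaway is that partners in a reaction can obstruct each other when they need the same spot.

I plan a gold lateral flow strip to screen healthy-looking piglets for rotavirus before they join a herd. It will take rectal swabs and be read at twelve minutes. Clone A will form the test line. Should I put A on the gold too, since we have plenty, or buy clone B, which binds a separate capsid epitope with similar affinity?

Using A twice would give my partners one spot to fight over, so that boosting one could exclude the other. Gold-bound A would be the nucleotide, and the line the displaced primer. Light shedders might test negative. I prefer B, which may tolerate more detector.

If I fall back on A, more antibody per particle or more conjugate can weaken the line, probably by masking epitopes, even with washed gold and a repetitive capsid. Not every lab sees this, so I must measure it, and even B may prefer light loading. For either clone, I will cross 0.5–2 times the minimum stabilizing loading with OD 0.5–8 at a set volume, and pick the stable condition that shows weak positives best with clean blanks.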